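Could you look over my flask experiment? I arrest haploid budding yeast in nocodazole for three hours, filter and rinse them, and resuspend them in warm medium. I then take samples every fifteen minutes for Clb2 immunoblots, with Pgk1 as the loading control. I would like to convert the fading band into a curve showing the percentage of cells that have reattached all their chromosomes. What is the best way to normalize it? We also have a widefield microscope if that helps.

No normalization will give you that curve. The band fades whenever APC/C turns on, whether or not attachment is complete. Rinsing out nocodazole does not end slippage and may even encourage it: reattachment can take an hour, and modelling suggests that the last few free kinetochores hold the arrest poorly. Slippers could easily be the majority of your exiting cells. Label the blot "Clb2 degradation (APC/C activation)", and say that attachment was not measured and slippage may predominate.

Your question needs both signals followed in the same living cell, so use the microscope.

1. Make a Mad2-GFP Clb2-mCherry strain and film it from G1 through arrest and washout. Take roughly eleven GFP sections at 0.3 µm intervals.
2. For each mother and bud together, average the background-corrected mCherry, smooth the trace, and find where it turns steadily downward.
3. Keep separate counts of cells that remain arrested and those that shed under half their Clb2 in 90 minutes. A blot blends these with everything else.
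4. Deconvolve the GFP sections, make a maximum projection, and run a Laplacian-of-Gaussian filter. The cell's peak value measures localization.
5. Multiply the highest G1 value by 1.1 to get your threshold, and confirm that shifting it slightly leaves the conclusion intact.
6. Look at the frame where Clb2 turns down. A cell above threshold has slipped, while one below has satisfied the checkpoint, as far as this proxy for attachment can tell.

If you want the amount of Mad2 remaining, total a 5×5 pixel box on the focus in undeconvolved average projections. Early slippers should generally hold more.

Finally, apply your flask protocol to cells with a fluorescent chromosome tag. From its missegregation frequency p, estimate divisions with any error as 1 − (1 − p)^16, assuming equivalent, independent chromosomes. A figure near your slippage fraction is reassuring, though it proves nothing about individual cells. Proportions depend on the protocol, so report your own.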